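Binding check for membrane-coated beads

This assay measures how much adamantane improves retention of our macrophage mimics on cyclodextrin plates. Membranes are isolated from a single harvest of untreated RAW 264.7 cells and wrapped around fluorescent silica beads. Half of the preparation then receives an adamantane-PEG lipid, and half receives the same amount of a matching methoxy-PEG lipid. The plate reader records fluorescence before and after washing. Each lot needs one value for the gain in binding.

1. Confirm from the lot record that the tag went in after membrane isolation. Timing matters because growing RAW 264.7 cells with an adamantane sugar activates them, increasing CD11b, CD86, F-actin and general stickiness. Work with such cells needs soluble adamantane and sugar controls. Here the donor cells never encountered the tag, and coated beads cannot mount a cellular response, so the direct comparison is valid.

2. Load equal numbers of adamantane and methoxy beads into replicate wells on one plate. Both carry the same membrane proteins and PEG linker, so the methoxy beads supply the right background.

3. Read the plate, incubate, wash all wells identically, and read again. Uneven washing changes retention regardless of what is on the beads.

4. Subtract the buffer blank from each reading, then divide the final signal by the initial signal. This corrects for small loading differences.

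5. Calculate the gain as mean adamantane retention minus mean methoxy retention. Record it, with its uncertainty, as binding due to the tag. No activation controls are required.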